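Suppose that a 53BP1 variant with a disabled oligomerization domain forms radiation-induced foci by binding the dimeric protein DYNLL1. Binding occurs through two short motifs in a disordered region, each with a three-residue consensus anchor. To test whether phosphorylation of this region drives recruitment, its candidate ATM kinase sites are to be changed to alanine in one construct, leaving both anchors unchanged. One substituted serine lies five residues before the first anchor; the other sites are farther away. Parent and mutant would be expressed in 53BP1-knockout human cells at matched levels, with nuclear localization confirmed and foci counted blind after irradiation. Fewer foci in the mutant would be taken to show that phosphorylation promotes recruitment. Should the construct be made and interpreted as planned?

Your focus count will register whether enough 53BP1 gathers at damage sites to be visible. With its oligomerization domain disabled, this variant relies on DYNLL1 to do that, so anything that weakens DYNLL1 binding could reduce foci, whether or not phosphate is involved.

The knockout background removes help from endogenous 53BP1, while matched expression, confirmed nuclear localization and blind counting cover abundance, import and scoring. Gross misfolding is also unlikely when the substitutions lie in a disordered region.

That leaves the question of whether intact anchors guarantee intact binding. DYNLL1 binds a stretch of roughly eight residues as an extended strand along its groove, and much of that stretch precedes the three-residue anchor. Those flanking residues contribute to affinity. The more distant sites are less concerning, but a serine five residues before the anchor sits at about the edge of the contact region. Replacing it with alanine removes a hydroxyl group as well as a phosphorylation site, and could alter a contact or the local conformation. It may be harmless, but its position does not let you assume so.

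Would the second motif compensate? It might, but neighbouring motifs can bind cooperatively, and this variant has already lost its main means of self-association. A modest weakening at one motif could therefore cause a substantial loss of foci. That would look exactly like the result you plan to attribute to phosphorylation, and all your present controls would pass.

These explanations can be separated by asking whether the substitutions impair binding when neither protein is phosphorylated. A pull-down from irradiated cells would not settle it, since either explanation could reduce binding there.

Make the construct, but before interpreting the foci, compare DYNLL1 affinity for unphosphorylated parent and mutant fragments spanning both motifs. If affinity is preserved, fewer foci would support a role for phosphorylation at these sites. If it falls, restore the nearby serine and use that version, once it binds normally, to test the remaining sites.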